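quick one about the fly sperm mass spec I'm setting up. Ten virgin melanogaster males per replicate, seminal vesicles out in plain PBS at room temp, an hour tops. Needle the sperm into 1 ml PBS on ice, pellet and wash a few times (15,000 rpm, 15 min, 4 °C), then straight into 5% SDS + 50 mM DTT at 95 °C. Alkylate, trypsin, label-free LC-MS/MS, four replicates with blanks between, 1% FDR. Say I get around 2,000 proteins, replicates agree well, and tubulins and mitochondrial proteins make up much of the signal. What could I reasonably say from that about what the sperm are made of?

The step I'd think about first is the time before lysis, since you have up to an hour at room temperature without protease inhibitors. For most of that, though, the sperm are intact cells inside their normal storage organ. Once released, they are cold and heavily diluted, soluble proteases get washed away, and hot SDS with DTT stops what remains. To change the overall picture, proteolysis would have to remove a large share of proteins packed into the axoneme and mitochondrial derivatives. That's unlikely, and a protein nicked once or twice still yields most of its tryptic peptides. Some exposed surface proteins could be trimmed.

The hard spins and washes may also lose soluble or loosely bound proteins, while a little vesicle tissue or fluid may come along. Either could affect individual entries, even with good replicate agreement, but neither plausibly creates the dominant signal. A fly sperm is nearly 2 mm long and almost all tail, with an axoneme and mitochondrial derivatives running along it, so tubulins and mitochondrial proteins are just what you should see.

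You could reasonably say that washed, mature sperm from virgin males yield about 2,000 reproducibly detectable proteins, with axonemal and mitochondrial components making up much of the protein. Treat the abundances as approximate, ideally using a size-adjusted measure such as iBAQ. Don't read non-detection as absence, particularly for small, basic nuclear proteins that digest poorly into useful peptides, and confirm the location of any surprising hit before building on it. I'd run the preparation as planned.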